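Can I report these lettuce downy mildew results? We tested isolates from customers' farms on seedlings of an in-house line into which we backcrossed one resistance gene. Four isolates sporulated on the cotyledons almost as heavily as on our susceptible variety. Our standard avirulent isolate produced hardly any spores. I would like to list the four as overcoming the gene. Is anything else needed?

How well a resistance gene shows itself depends on the plant carrying it. In a weak background, some avirulent isolates cause nearly full disease while others are still stopped. Your standard could be one of those still stopped, so its success does not validate the line.

List the four as undetermined for now. Obtain verified, homozygous seed with the same gene in a background known to express it strongly. Check that line with several avirulent references and one virulent reference, and take your cutoff from them. Then test your four on it and on its parent without the gene, reading individual seedlings on two dates.

If the parent is not fully diseased, repeat the run. If it is, clear resistance on the gene-carrying line indicates avirulence, while disease approaching the parent's supports virulence.

The evidence I am leaning on concerns canola blackleg and is thin, so I cannot give an effect size for lettuce. Including your own line in the retest will show whether it misleads.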